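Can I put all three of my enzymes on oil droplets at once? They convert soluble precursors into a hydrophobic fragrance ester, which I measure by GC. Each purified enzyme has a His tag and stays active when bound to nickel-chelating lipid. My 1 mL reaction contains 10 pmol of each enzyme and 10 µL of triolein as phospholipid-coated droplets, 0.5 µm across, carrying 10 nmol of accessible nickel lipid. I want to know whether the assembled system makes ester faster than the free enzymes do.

Yes, load them together and compare them with the free mixture.

The time to hesitate is when enzymes must share scarce surface, as can happen on droplets inside yeast. Anchored proteins there appear to compete, and several fusions can yield less than the best one. Labs report mixed outcomes, so anyone working in cells should screen single anchors and check combinations against the winner.

Your quantities remove that concern. Droplet area is 6V/d, which gives 0.12 m² for your oil volume and diameter. Your 30 pmol of enzyme is about 1.8 × 10¹³ molecules. Allowing roughly 50 nm² for each, they cover less than 1% of the surface. Nickel lipid also outnumbers enzyme by about 300 to one, and there are no cellular proteins taking up room. You already know that binding leaves each enzyme active, so the ordinary experiment will do.

1. Premix the three enzymes, then add the emulsion and allow them to bind. Avoid EDTA and high imidazole concentrations, which disrupt attachment.

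2. Prepare the free-enzyme control with the same amounts of protein and a matched emulsion lacking nickel lipid. It needs the oil because droplets can affect the reaction simply by absorbing product.

3. Float the droplets from a spare sample of each mixture, and blot the droplet and aqueous fractions. Confirm that the enzymes are bound in the test and free in the control.

4. Start both reactions with identical precursor and cofactor concentrations. Include a blank without enzyme.

5. Extract whole aliquots at several early times, using an internal standard, and calculate rates from the linear part of each curve.

6. Repeat with independently prepared emulsions, and report the bound-to-free rate ratio with its uncertainty.

A ratio reliably above one means that assembly speeds up ester production under your conditions. Showing that direct channeling is responsible would take further work.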